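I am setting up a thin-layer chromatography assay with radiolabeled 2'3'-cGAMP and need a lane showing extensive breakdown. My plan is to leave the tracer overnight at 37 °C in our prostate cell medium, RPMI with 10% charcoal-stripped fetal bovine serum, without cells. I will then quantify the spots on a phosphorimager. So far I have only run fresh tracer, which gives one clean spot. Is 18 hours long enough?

That lane will probably show mostly intact cGAMP. Although charcoal leaves most serum protein behind, stripped serum can lack the ENPP1 activity that makes ordinary serum hydrolyze cGAMP.

Make your breakdown control with ordinary fetal bovine serum or active recombinant ENPP1. Incubate your present medium alongside it as the expected stable control, and spot both at zero and 18 hours. For each lane, divide the parent spot's signal by the total signal. This also checks your bottle, which matters because the missing activity has been reported for just one commercial product.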